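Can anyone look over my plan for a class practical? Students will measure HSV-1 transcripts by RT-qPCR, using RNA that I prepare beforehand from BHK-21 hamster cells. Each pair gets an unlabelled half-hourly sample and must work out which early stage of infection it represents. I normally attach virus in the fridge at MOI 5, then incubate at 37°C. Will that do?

Expect mixed stages in every tube. Chilling aligns entry, but expression still starts unevenly, seemingly owing to events within the nucleus. Your most useful change is to warm rapidly to 39°C after attachment and maintain that until harvest, which brings the starts closer together. Use an MOI around 20 as well. Although 5 infects over 99% of cells, the larger dose trims the early starters' advantage. Prepare matching heated mocks. This is mainly established for a reporter in Vero cells, so check by staining whether ICP4 appears over a shorter window in yours.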